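A microscopist would naturally assume that more motors on a microtubule mean a stronger diffraction line. From my reading, that holds only if they also sit still. Mobile motors blur the repeating pattern, so a crowded filament can seem nearly bare until someone pellets it and measures the attached protein.

An immunologist might equally expect any T cell that attacks a tumour to multiply on meeting it. Some kill without measurable division, possibly because tumours supply too little supporting stimulation, and a growth screen rejects their receptors. What I take from both is that each assay has a hidden entry condition which true positives needn't meet.

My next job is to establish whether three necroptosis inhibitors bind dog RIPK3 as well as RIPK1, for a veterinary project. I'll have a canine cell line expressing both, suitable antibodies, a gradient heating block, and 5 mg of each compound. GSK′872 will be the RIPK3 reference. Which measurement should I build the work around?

Heating treated cells and blotting what stays soluble is tempting, but it has an entry condition too. Where motors must be ordered and T cells must divide, my kinase must gain stability inside the cell. Binders that don't confer it would be missed, and I'd label dual inhibitors RIPK1-selective.

The resemblance is only one of logic. The specific fact is that GSK′872 binds and inhibits purified RIPK3 while leaving the endogenous mouse and human curves overlapping vehicle, and its cause is unknown. For dogs I can only suspect the same, and replicated GSK′872 and vehicle curves would check it.

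I'll therefore base the decision on recombinant canine kinase domain. I'll heat 6–12 µg in 25 µl with SYPRO Orange at 1 °C per minute, with compounds diluted threefold from 30 µM and GSK′872 at 30 µM. Then I'll measure ADP production, starting with 10 nM RIPK3 and 10 µM ATP for four hours. GSK′872 should register in both assays, and I'll record a compound as a probable non-binder only once it has.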